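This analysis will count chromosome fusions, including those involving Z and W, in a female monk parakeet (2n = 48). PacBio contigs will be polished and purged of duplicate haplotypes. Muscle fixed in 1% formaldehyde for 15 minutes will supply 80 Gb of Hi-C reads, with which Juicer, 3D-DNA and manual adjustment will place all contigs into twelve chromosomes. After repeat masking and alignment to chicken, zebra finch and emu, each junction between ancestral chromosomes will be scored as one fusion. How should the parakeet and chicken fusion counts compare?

Hi-C scaffolding joins contigs by contact frequency, which is highest within a chromosome. Separate chromosomes also touch, especially bird microchromosomes, so forcing contigs into too few groups joins unlinked sequences. A female with 2n = 48 has 23 autosome pairs plus Z and W, requiring 25 scaffolds. Placing everything into twelve would introduce roughly thirteen false joins if every chromosome is represented, and each would be scored as a fusion.

The parakeet count will therefore far exceed the chicken count, but it will be inflated. A real excess is expected, since chicken (2n = 78) remains close to the ancestral bird karyotype. Its size cannot be read from this assembly, however, and any junction between an autosome and Z or W could be artificial.

Before scoring, we will rescaffold without a fixed chromosome number and leave ambiguous contigs unplaced. Only junctions with continuous, distance-dependent contact signal will count, supported where possible by spanning reads. Sex chromosome fusions will also be checked by read depth and FISH.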